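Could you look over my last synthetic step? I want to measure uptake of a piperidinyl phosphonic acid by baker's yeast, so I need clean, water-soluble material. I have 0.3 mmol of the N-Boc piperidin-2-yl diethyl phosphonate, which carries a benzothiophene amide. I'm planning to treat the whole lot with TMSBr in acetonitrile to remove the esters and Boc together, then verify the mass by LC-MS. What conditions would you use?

I would put two additives in before the TMSBr. With that reagent alone, you should expect alkylation of the piperidine nitrogen, probably by ethyl bromide from the esters. Using 3-mercaptopropyl silica together with triethylamine avoids this for your class of compound.

Commit only 0.1 mmol at first, as yields swing widely even with the additives and can drop to roughly a fifth.

Dry that portion with 3.5 equivalents of the silica, about 290 mg at 1.2 mmol/g, under high vacuum for at least half an hour. Suspend it in dry acetonitrile, add 6.0 equivalents of triethylamine and stir for 5 minutes. Cool to 0 °C and drip in 5.0 equivalents of TMSBr in acetonitrile. Give it 12–48 hours at room temperature, until the Boc group and both esters are gone.

For the workup, try filtering, evaporating, hydrolyzing in aqueous methanol and desalting on a reversed-phase column. Then take the product up in 0.1 M aqueous HCl, freeze-dry it, and make your yeast dosing solutions from the more soluble hydrochloride.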